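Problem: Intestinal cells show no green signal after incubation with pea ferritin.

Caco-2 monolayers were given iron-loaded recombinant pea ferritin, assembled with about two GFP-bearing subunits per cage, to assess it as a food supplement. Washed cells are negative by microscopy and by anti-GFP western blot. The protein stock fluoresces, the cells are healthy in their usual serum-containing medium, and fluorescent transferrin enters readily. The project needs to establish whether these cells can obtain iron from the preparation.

The telling detail is two tags on a cage that can hold thousands of iron atoms. Label per iron equals tags per carrier divided by iron atoms per carrier. At a load of 2,000 atoms, that is 1:1,000, against 1:2 for singly labeled mammalian transferrin. Useful delivery could fall below detection. Alternatively, GFP may hinder binding, which antibody amplification would not repair. Neither cause is established, so test for the iron's effect.

1. Make the recipients iron-deficient. This matters most, because replete cells have little to correct. Treat overnight with deferoxamine at a dose that preserves viability, then wash thoroughly. Confirm that labeled transferrin still enters and recycles.
2. Verify by quantitative PCR that transferrin receptor mRNA, TFRC, has risen. It falls again when usable iron arrives.
3. Switch to medium without serum or transferrin, and check that the ferritin stock contains no transferrin.
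4. Remove loose iron from untagged, loaded ferritin by gel filtration. Give separate wells this protein, heat-denatured loaded ferritin, or ferric ammonium citrate at equal iron. Include iron-free ferritin at equal protein, and medium alone.
5. Run a positive control with ample ferrous ascorbate. Try 24 and 48 hours, and let the controls determine the duration.
6. Measure TFRC together with a second indicator, such as the cells' own ferritin, using an antibody that does not recognize the pea protein.
7. Repeat with endocytosis impaired, provided the cells remain viable. Rescue that depends on vesicles should weaken.

Ferritin is supported as a source if intact, loaded cages reverse the deficiency, empty cages do not, and free iron or denatured protein cannot match the effect. If free iron works equally well, leakage remains possible, so test the protein-free filtrate of ferritin incubated in medium. Even clear rescue does not prove that whole cages enter, or that a well-nourished intestine uses them. Record the GFP result as inconclusive.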